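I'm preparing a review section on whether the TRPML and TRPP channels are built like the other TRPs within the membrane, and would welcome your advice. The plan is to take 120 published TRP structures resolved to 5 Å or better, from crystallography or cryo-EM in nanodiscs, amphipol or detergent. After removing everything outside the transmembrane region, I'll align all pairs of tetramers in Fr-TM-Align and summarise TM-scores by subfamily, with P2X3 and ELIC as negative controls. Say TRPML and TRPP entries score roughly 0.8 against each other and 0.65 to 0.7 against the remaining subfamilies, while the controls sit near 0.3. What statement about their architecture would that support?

It would support saying that TRPML and TRPP channels share the transmembrane architecture of the other TRPs, while forming a structurally closer group within that family.

TM-scores above about 0.5 generally indicate a common fold, so 0.65 to 0.7 is comfortably in that range. Your controls, near 0.3, show that simply being a helical membrane channel doesn't earn such a score. Because you align whole tetramers, the similarity also covers how the subunits assemble around the pore. The higher score of 0.8 fits the established grouping of TRPML and TRPP, and it can't come from their shared large extracytosolic domain, which you will have removed.

Could crystallisation, detergent or amphipol create this pattern? They can alter loops, gating state and some helix positions, but TM-score is fairly tolerant of such shifts. To explain your result, preparation would have to track subfamily and reshape the helical bundle consistently across independently solved structures, which is implausible. You can describe a conserved TRP membrane core with a distinct TRPML/TRPP variant.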